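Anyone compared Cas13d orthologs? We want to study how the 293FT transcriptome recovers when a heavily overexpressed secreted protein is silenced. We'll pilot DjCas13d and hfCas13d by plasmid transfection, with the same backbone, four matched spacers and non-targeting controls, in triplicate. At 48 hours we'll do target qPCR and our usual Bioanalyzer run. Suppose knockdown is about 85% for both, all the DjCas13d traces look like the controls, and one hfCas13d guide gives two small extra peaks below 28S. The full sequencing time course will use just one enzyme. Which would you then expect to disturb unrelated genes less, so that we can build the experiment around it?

A clean DjCas13d trace with 85% knockdown is what a selective enzyme would give. It is also what you would get from an enzyme that cuts bystander mRNAs while sparing ribosomes. The Bioanalyzer mostly sees rRNA, and mRNA is only a few percent of the total, so substantial damage could pass unnoticed. Discrete peaks require repeated cutting at particular exposed sites, and orthologs can differ in the sequences and structures they prefer. Since hfCas13d derives from RfxCas13d, the trace need not be equally sensitive to your two enzymes.

The extra hfCas13d peaks are plausibly collateral 28S fragments, especially with such an abundant target keeping the enzyme active. Poor handling is unlikely if they recur in triplicate with one guide, and the shared backbone and equal knockdown argue against a gross delivery difference. But they count against that guide and enzyme together. They don't show that the other three hfCas13d guides disturb mRNA more than DjCas13d does.

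This matters because collateral loss of transcripts would begin along with silencing and could pass for recovery. Falling chaperone mRNAs, for example, could reflect either relief of secretory stress or direct cleavage. Non-targeting controls cannot separate these, because the enzyme in them is never activated by its target.

I would therefore not rank the enzymes on those results. Before committing, add pilot wells expressing a nontranslated version of the target at comparable RNA abundance, so that the enzymes are activated with no secretory burden to relieve. Sequence the best clean-trace guide for each enzyme against its non-targeting control, with spike-ins added per cell to reveal global mRNA loss. Build the time course around whichever changes unrelated transcripts less at similar knockdown. If both are quiet, take DjCas13d, and if both cause broad losses, silence transcriptionally instead.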